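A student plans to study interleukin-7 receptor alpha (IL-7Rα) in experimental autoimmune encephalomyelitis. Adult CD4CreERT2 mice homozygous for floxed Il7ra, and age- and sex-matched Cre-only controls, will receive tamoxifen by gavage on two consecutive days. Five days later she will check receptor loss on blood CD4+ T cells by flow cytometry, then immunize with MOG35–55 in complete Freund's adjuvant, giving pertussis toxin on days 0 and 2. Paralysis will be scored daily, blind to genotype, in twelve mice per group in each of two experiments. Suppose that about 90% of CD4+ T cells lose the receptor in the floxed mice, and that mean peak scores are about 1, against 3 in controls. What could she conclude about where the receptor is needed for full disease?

The inference depends on which cells lose Il7ra when tamoxifen is given. CD8+ T cells deserve consideration because they also depend on IL-7, and conventional CD4-Cre deletes in both lineages as they pass through the double-positive stage in the thymus. CreERT2, however, acts only in cells expressing it during tamoxifen exposure. Mature peripheral CD8+ cells have switched off CD4 and should keep the receptor. Some double-positive thymocytes will recombine and later emerge as CD8+ cells, but a week or two of adult thymic output is a small part of the existing pool. Explaining a two-point fall in score would require extensive CD8+ deletion and a major role for those cells, whereas MOG35–55 disease is driven mainly by CD4+ cells. Adding CD8 to the blood stain would readily confirm that they are spared.

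Other CD4-expressing cells, such as lymphoid tissue inducer cells and some dendritic cells, might also recombine. Lymph nodes have already formed in these adults, however, and these populations are much less likely to explain the protection than extensive receptor loss in the cells that drive the disease. Effects of tamoxifen and Cre themselves are covered by the treated Cre-only controls.

She could reasonably conclude that IL-7Rα is needed on CD4+ T cells for full EAE severity in adult mice, independently of its role in building the T cell pool during development. The result would not distinguish a need for the receptor in survival and cell numbers from one in priming, expansion or effector function, nor would it exclude additional roles on other cells. The remaining mild disease could come from the roughly 10% of cells that keep the receptor, so it does not establish a receptor-independent route to paralysis.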